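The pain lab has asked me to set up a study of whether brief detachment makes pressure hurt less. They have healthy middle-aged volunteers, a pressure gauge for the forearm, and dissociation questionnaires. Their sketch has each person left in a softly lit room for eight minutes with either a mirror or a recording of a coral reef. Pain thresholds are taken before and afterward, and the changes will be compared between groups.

What this comparison needs is one group that becomes detached and one that doesn't, and I doubt the reef will give me the second. Watching calm footage passively, alone and in low light, can increase absorption across the board. It can also increase depersonalization/derealization (DPDR) in people whose trait dissociation is average or above. If detachment dulls pain, thresholds could rise in both groups, and we might abandon a correct idea.

My main amendment is therefore a reading control. An article on the history of stained glass is factual, neutral, and unrelated to pain. I'll show it for eight minutes in the same room and light, with the instruction, "Please read this article until I ask you to stop." The reef can be a third group if recruitment allows.

Volunteers will complete the trait questionnaire on an earlier day so that the session can't influence it. I'll score DPDR and absorption separately at the start, after the eight minutes, and after the final pressure test. That test should begin immediately and take only a few minutes, as I can't count on the state lasting beyond ten.

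Among average and high scorers, I anticipate higher DPDR after mirror and reef, with little change after the article. Low scorers may not budge. Reading can be absorbing too, so I mustn't describe it as inert or use it to rule out a role for absorption in pain.

For the state scores, I'll fit condition × time × trait with a random intercept per volunteer. The planned contrasts are article versus mirror and reef combined, followed by reef versus mirror.

Support for reading is slim and comes from students, so it may not carry over to these volunteers. Before interpreting thresholds, I'll check readers' DPDR change at low, average, and high trait values. If it increases, equal pain changes would not show that detachment is irrelevant.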